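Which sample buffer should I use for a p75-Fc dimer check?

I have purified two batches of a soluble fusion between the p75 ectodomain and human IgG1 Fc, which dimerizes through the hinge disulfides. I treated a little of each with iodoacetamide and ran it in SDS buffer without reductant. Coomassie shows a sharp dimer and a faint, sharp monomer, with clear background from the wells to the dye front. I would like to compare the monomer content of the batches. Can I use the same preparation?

Keep the reductant out, and run equal loads of both batches, prepared identically and within the stain's linear range. Then compare monomer divided by monomer plus dimer.

Adding 1% β-mercaptoethanol is useful for the membrane-bound p75 C-terminal fragment, which can smear and lose monomer without reductant, probably through aggregation, and whose transmembrane disulfide survives that dose. Your soluble fusion gives sharp bands in clean lanes, so there is no smear to clear. Hinge disulfides are also accessible, and 1% could break them, creating the very monomer you want to measure.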